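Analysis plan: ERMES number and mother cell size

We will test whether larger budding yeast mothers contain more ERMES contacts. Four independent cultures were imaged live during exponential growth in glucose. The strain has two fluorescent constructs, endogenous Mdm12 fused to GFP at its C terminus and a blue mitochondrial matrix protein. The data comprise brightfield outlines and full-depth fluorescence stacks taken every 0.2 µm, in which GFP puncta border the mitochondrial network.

Puncta will be counted directly as ERMES sites. That reading would be unsafe with a C-terminal Mmm1 fusion, because about one cell in four then contains foci lacking both a neighbouring mitochondrion and detectable partner subunits. Our reporter is Mdm12, viewed alongside mitochondria, so no second subunit or correction is needed.

We will segment each mother, estimate its volume and count its puncta using fixed detection settings. We will then regress count on volume, including culture as a blocking factor, and report the slope with its confidence interval.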